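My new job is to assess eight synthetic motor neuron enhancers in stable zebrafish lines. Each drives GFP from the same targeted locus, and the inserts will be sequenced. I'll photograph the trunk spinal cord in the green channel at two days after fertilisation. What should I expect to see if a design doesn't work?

I expect a dark cord, but I shouldn't run that inference backwards. One signal is being asked both to reveal the cells and to report on them, and in any such arrangement, losing the cells can mimic losing the activity.

A line whose motor neurons are absent or respecified might look just as dark, so I would reject a design unfairly, however bright its sister lines were. This ambiguity arises with fly enhancer reporters. In fish it is only my suspicion, and needs checking.

I'll therefore co-stain each dark line for GFP and Islet1/2 before calling it inactive, starting with about ten stage-matched embryos and a positive line. Islet also marks dorsal sensory neurons, so I'll score the ventral cord and use the dorsal cells as a staining control. Normal ventral Islet without GFP means no detectable activity at two days. If both ventral signals are missing, the line goes down as inconclusive.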